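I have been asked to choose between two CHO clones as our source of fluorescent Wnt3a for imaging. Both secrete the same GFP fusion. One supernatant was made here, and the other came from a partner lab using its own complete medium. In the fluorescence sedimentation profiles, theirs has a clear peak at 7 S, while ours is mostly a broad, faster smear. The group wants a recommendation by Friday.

Ordinarily I would pick the clone with the tidier peak, but that credits the cells with something the serum may have decided. The 7 S species is Wnt3a carried by serum afamin, and routine inactivation at 56 °C leaves serum less able to form it. My first job is to ask both labs whether their serum was heated.

Then I will grow both clones in one unheated lot. Alongside, I will set up that lot preheated, with and without purified afamin. If heating shrinks the peak and afamin brings it back, serum handling could explain the difference. I need those flasks because this behavior is known mainly from L cells.

I will run the supernatants unconcentrated and detergent-free, fit c(s), and compare fractional areas, recognizing any 4.2 S peak shared with parental medium as background. Even good serum should leave roughly half the signal in large assemblies.

Nor should I count the smear as waste, since it seems to retain activity and come apart when binding partners are present. I will rank the clones in matched serum by yield and by reporter response per background-corrected fluorescence.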